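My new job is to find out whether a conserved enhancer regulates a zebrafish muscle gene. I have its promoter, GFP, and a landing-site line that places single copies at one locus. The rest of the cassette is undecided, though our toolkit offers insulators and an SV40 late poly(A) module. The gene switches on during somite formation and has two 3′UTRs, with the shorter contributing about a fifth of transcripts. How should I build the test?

Position effects are the familiar trouble with transgenes, but a shared landing site holds those constant. The open choice is whether to finish the cassette with a part optimized for brightness. Making any stage of a process maximally efficient removes the room that a regulator would need to improve it, so the brightest design may be unable to answer the question.

SV40 would do that to 3′ end formation, whereas this gene's proximal site looks weak. Enhancers in cultured mammalian cells can raise mature mRNA by making cleavage at weak sites more efficient while transcription stays unchanged. That rests on few examples and is only a suspicion in fish. If it applies, though, SV40 reporters could glow equally with and without the enhancer, and I'd reject it after months of raising lines.

I'll therefore make four cassettes from the outset, all using the native promoter. Two will end in SV40, and two in only the proximal site, with about 100 bp retaining its upstream and downstream elements. One of each pair gets the enhancer. I'll leave out the rest of the UTR, which would bring in stability effects, and quantify GFP in stage-matched embryos.

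Similar gains in both pairs would indicate transcription. A larger gain with the proximal site would suggest processing, in which case qPCR should show less read-through. Finally, I'll delete the native enhancer and measure long-isoform and total mRNA during somite formation, since their ratio could shift while the total holds steady.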